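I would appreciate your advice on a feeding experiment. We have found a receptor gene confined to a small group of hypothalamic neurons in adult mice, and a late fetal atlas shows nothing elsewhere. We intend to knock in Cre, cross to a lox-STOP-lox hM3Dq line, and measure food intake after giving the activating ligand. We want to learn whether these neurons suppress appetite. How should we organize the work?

Establish where hM3Dq will be expressed first. It will be switched on in descendants of any cell that recombined, so an embryonic burst of Cre could make your ligand act throughout the body. Reduced feeding would then say little about your neurons.

Both atlases start too late, as would an adult direct reporter. Tnfrsf17 (BCMA) marks only antibody-secreting cells in adults, but it is expressed fleetingly in 4- to 8-cell embryos and its Cre labels the entire animal. Mct8-Cre also labels almost everything, probably through a pulse just after implantation.

Before ordering the knock-in, plot your gene separately for oocytes, zygotes, each cleavage stage, morulae, blastocysts, and peri-implantation and early post-implantation embryos. Treat any peak as a warning, since nobody has established how much transcript suffices.

If there is one, consider CreERT2 induced in adulthood, and include uninduced animals.

Either way, examine brain, blood, gut and liver in the first reporter litter against Cre-negative reporter siblings. Begin feeding measurements only after confirming that hM3Dq itself is restricted to the intended neurons.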